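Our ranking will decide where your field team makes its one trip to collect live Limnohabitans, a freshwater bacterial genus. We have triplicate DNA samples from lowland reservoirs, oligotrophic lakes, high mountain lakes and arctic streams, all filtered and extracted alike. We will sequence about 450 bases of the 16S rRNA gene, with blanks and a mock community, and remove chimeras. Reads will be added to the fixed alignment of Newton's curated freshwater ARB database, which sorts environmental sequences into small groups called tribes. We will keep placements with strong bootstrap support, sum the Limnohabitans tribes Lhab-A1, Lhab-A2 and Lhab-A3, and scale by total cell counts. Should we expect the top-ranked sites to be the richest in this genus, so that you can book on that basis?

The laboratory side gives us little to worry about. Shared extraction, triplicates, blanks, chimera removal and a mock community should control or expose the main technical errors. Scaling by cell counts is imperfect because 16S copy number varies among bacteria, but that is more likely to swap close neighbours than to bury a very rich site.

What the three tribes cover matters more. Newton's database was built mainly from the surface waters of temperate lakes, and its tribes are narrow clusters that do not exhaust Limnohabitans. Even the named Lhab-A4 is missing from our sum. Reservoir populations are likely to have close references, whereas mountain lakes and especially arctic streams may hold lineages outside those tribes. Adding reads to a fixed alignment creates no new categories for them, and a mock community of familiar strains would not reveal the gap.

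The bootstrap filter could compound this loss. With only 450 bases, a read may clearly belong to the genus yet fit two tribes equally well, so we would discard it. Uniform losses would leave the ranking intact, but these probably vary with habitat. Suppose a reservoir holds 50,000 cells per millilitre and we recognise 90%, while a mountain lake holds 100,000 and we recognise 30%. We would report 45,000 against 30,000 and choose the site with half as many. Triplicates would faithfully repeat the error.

So far we have assumed that the reads we keep are correctly named. If few bases separate these groups, small errors in the fixed alignment could misplace the references themselves, and a larger tree using that alignment would inherit them.

Reasoning takes us only as far as that suspicion. Experimental evidence, so far limited, is what suggests that Lhab-A2 apparently includes relatives of Polaromonas alongside real Limnohabitans. Those relatives favour icy habitats and arctic streams, and both lineages can inhabit mountain lakes. Our cold sites might thus lead on the strength of the wrong genus, though the size of that error is unknown. Nor can we safely add Lhab-A4, whose membership is unresolved.

We should hold the booking and rank from a fresh alignment, stripping the gaps and aligning our reads with the references and cultured members of every neighbouring genus. We should see which part of Lhab-A2 our reads join, and count only placements inside Limnohabitans that survive changes in sequence length, with or without a tribe. After scaling by cell counts, a clear winner deserves moderate confidence.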